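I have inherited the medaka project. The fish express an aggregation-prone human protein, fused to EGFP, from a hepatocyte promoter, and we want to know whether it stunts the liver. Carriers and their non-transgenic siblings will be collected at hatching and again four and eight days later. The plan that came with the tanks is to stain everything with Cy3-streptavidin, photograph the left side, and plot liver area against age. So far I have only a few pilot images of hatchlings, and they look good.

What will my outline actually enclose? Streptavidin binds endogenous biotin, so it marks hepatocytes in a particular metabolic state, and this protein could disturb that state. Zebrafish livers overexpressing UHRF1 stop staining between 5 and 7 days post fertilization while sibling livers stay bright. If my carriers do likewise, I will record existing livers as tiny or missing. Discarding unstained fish could cost me the entire group. I should therefore measure carriers by EGFP and siblings by Cy3, once I have shown that the labels are interchangeable.

1. I will fix overnight in 4% paraformaldehyde, dehydrate into methanol, hold overnight at 4°C, and rehydrate. After blocking for 90 minutes in 3% BSA, I will stain overnight at 4°C in 1:500 Cy3-streptavidin. This is a zebrafish recipe, so it needs piloting at each age.
2. I will skip peroxide bleaching and confirm that EGFP survives, using anti-GFP if it does not.
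3. I will photograph both channels at every age. Green liver without Cy3, beside well-stained siblings from the same batch, points to a biological loss.
4. In hatchlings showing both signals, I will outline each liver independently in each channel, leaving out gut and yolk, and calculate d = ln(EGFP area / Cy3 area). The ratio exp(mean d) needs a confidence interval close to one, relative to the stunting I care about, and d must not trend with size.
5. If that holds, I will use EGFP for carriers and Cy3 for siblings at all ages. Otherwise I need histology or an independent liver reporter in both groups.
6. I will section some older carriers, since later agreement is assumed and EGFP can miss silenced or dedifferentiated tissue.

Support for the substitution comes from one zebrafish model, so my own check matters. I will report projected area, each group's label, and any staining loss separately. If Cy3 fills every liver at every age, I can simply use it throughout.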